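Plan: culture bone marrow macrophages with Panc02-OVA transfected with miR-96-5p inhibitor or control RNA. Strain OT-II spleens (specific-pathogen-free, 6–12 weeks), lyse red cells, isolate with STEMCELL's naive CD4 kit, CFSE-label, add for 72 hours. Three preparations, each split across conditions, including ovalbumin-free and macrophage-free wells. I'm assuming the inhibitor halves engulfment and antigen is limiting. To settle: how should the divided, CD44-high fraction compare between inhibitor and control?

Let's follow the antigen. Macrophages engulf tumour material, process its ovalbumin and display the peptide on I-Ab. OT-II cells that receive enough stimulation raise CD44 and dilute their CFSE. If we halve engulfment while antigen is limiting, we get less peptide displayed and fewer T cells crossing the threshold for division.

Could we be counting cells that were already experienced, or were never T cells? The naive kit depletes other lineages and memory cells, and young, specific-pathogen-free OT-II mice start with mostly naive CD4 cells and no ovalbumin exposure. We might have roughly a few percent contaminants. To hide the difference, they would have to dominate the divided population regardless of antigen dose. Residual memory cells don't enter our gate just by being CD44-high, each preparation contributes equally to both conditions, and the ovalbumin-free wells reveal background division. Any stray presenting cells that mattered would show up in the macrophage-free wells. So we can set this aside.

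We should also ask whether antigen could bypass engulfment. Direct presentation by Panc02 is unlikely to contribute much, because OT-II cells need class II and costimulation, and the macrophage-free wells cover that too. Released ovalbumin taken up by macrophages could narrow the gap, but it would have to supply most of the presented peptide to erase it. Cell-associated antigen is generally presented much more efficiently than dilute soluble protein, so we have little reason to expect that.

On your assumptions, we should see a lower divided, CD44-high fraction with the inhibitor than with control RNA, with both sets of negative wells near background. We would gate on live CD4 T cells and compare within each preparation. The fall needn't be exactly half, because activation is nonlinear and dividing cells multiply their share of the final population.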